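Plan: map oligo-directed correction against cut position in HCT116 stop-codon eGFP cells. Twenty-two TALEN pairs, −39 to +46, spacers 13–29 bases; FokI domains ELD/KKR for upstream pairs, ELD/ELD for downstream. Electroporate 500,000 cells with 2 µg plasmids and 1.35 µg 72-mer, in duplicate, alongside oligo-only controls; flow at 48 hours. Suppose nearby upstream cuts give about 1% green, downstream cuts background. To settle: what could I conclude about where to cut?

If I imagine concluding that cuts must lie upstream and later finding that wrong, which step would my controls have missed? The oligo-only samples establish correction without a nuclease, and the duplicates show that electroporation is reproducible. Neither tells me whether a given TALEN pair cut. An inactive pair and an active pair in a useless position would both give background.

Ordinary variation between pairs is one possibility. Binding strength differs, and spacers approaching 29 bases may be too long for efficient cleavage, depending on the scaffold. That could easily create individual dips in the map, but it would be unlikely to silence every pair on just one side. For that, I need something all the downstream pairs share.

They share their FokI domains. FokI must dimerise to cut, and ELD and KKR are the two complementary halves of an obligate heterodimer, engineered so that like halves repel each other. The upstream ELD/KKR pairs can form an active nuclease. The downstream ELD/ELD pairs can bind their sites, but they are exactly the combination designed not to cleave. Little or no cutting is therefore the expected outcome, and it would fully explain background fluorescence wherever those pairs were placed. A real directional preference in oligo repair remains possible, but this design cannot reveal it.

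I could conclude that nearby upstream cuts support about 1% correction. I could not conclude that upstream is better than downstream, or that downstream cuts fail. Before running this, I would rebuild one member of each downstream pair with KKR, keep spacers as comparable as possible, and measure cutting for every pair by amplicon sequencing or a mismatch-cleavage assay without oligo. I would then compare correction against position among pairs of similar activity. My expectation is that nearby downstream cuts would also raise correction above background.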